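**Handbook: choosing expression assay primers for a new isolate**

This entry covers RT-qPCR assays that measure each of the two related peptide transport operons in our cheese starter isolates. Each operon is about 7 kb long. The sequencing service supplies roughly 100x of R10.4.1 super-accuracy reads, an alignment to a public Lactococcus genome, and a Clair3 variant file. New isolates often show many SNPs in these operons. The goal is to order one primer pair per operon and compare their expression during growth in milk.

The usual first move is to apply the called variants to the reference and design primers wherever the operons differ. Here that sequence may be wrong. Long repeats with dense variation can exchange reads during alignment, diluting real alleles until Clair3 omits them. Depth can remain normal and adjacent SNPs can be called correctly. A missed change under a primer may then masquerade as low expression.

1. **Define the repeated intervals.** Align the reference to itself with `nucmer --maxmatch --nosimplify`, then run `show-coords -rTH -I 60`. Drop self-matches and merge the rest. This shows where unique flanks begin.

2. **Measure variation in 100 bp windows.** Flag repeats that exceed the genomic background. Count uncalled pileup differences too, because the variant file understates density wherever calling fails.

3. **Read the base counts in both operons.** Compare mixed positions with the noise in single-copy genes. A substantial second allele matching the other operon points to mismapping.

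4. **Repeat the calling with Medaka.** Use the matching basecaller model. Most other callers can fail alongside Clair3. Medaka may recover the missing sites, although support for this is limited, so verify them in the next step.

5. **Build each operon's sequence separately.** This step matters most, because it establishes where each base came from. Use reads reaching far into unique flanks, ideally both, or a de novo assembly spanning the operon. Count the anchored reads, since a good average length does not show that they dominate. Confirm that mixed positions clear, and compare each consensus with the reference. If they remain, investigate additional copies or an impure culture.

6. **Design against the resolved sequences.** Check every primer against both operons to ensure specificity. Mark unsupported stretches "no variants called; sequence unresolved in a variant-dense repeat" and keep primers out of them. Other repeats need not be excluded wholesale, because most are called correctly.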